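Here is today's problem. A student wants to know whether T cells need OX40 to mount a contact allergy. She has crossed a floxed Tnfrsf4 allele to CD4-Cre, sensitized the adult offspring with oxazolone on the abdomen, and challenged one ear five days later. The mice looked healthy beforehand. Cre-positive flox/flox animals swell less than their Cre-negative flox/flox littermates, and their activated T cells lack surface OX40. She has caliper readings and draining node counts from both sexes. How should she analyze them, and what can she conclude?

Some of you heard OX40, Cre and skin together and started planning a transplant. Let us recall when that is warranted. The knock-in that expresses Cre from the OX40 locus recombines extensively in healthy epidermis and hair follicles. With that driver, you treat an intact floxed mouse as a knockout in both T cells and keratinocytes, and you need chimeras or T cell transfer into Cre-negative hosts to tell them apart.

Now look at what drives her Cre. It is CD4. OX40 is merely the gene being removed, and a floxed allele makes no recombinase. The source of that epidermal deletion is absent from her cross, so she can go ahead with the ordinary littermate comparison.

First, she confirms each genotype and pairs it with that animal's measurements. Her staining already shows that the protein is gone from the intended cells.

Second, she subtracts each ear's baseline thickness from its thickness after challenge, and then subtracts the corresponding change in the vehicle-treated ear if she recorded it. That gives one swelling value per mouse at each time point.

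Third, she compares genotypes with the mouse as the unit, accounting for sex and litter, and for repeated measurements if she followed a time course. She reports the difference with a confidence interval.

Fourth, she analyzes the node counts in the same way and asks whether they fit the swelling. As in any conditional experiment, a Cre-only group is a sensible control for effects of the transgene itself.

Finally, she words the conclusion to fit the driver. CD4-Cre acts at the double-positive stage in the thymus, so it deletes in both CD4 and CD8 T cells. If the difference holds up, she can say that OX40 on T cells contributes to this response. She has no reason to irradiate any mice to say so.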